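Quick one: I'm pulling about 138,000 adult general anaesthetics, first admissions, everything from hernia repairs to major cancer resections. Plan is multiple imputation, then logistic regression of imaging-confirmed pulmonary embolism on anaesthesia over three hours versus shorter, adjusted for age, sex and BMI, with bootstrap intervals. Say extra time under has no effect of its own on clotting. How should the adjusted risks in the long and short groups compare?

I'm asking what else happens to someone who stays under for over three hours. The knife and retractors injure more tissue, releasing tissue factor and compressing veins. Central lines add thrombogenic surfaces, and transfusion and days in bed often follow. The tumour being removed promotes clotting too. These come with major resections, which fill the long group, while hernia repairs fill the short one.

Could regression handle that? Age, sex and BMI say little about operation size or cancer, and neither is in the model. Embolism risk differs severalfold or more across these procedures, and heavier prophylaxis is unlikely to erase that gap. Imputation and bootstrapping cannot correct omitted variables.

Then there is the scan, which also selects who gets counted. Inpatients and cancer patients are imaged more, revealing incidental emboli. I expect that to be a smaller bias in the same direction.

So I expect clearly higher adjusted risk in the long group, plausibly twofold or more as a rough estimate, with an interval excluding no difference even though time itself does nothing. I'd compare durations within procedure and adjust for cancer, urgency, comorbidity and previous thrombosis. The association should shrink substantially, though some may remain because harder operations take longer.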